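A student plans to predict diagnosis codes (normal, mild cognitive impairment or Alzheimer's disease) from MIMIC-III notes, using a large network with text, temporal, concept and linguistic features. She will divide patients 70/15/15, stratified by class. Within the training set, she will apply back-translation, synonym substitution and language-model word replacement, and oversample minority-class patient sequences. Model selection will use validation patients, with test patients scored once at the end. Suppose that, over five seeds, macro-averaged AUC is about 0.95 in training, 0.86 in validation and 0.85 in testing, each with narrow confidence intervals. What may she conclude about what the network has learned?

I start with what test AUC responds to: whether the network ranks unseen patients in line with their codes. If notes and codes were unrelated, a large network could still memorise its way to 0.95 in training, but validation and test scores would sit near 0.5.

Could the pipeline manufacture 0.85? I'd worry if paraphrases or oversampled copies of a patient crossed the split, but she divides by patient and augments only the training set. Oversampling can distort predicted probabilities, yet it cannot create discrimination among independent patients. Model selection can flatter validation, but the test set is scored once and falls only 0.01 lower. An artefact would need to supply 0.35 above chance, and I see no route to that. The drop from training looks like ordinary overfitting.

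What else could give the signal? Notes may name the diagnosis, list donepezil, or reflect age and nursing-home residence. Explicit mentions could plausibly account for much of the performance. Those are real relationships between notes and codes, so they leave her stated prediction goal intact, though AUC cannot tell me which the network uses.

I think she may conclude that it has learned information in the notes that predicts recorded codes in new MIMIC-III patients, at a macro-averaged AUC of about 0.85, and that memorisation doesn't explain this. Claiming subtle linguistic markers or detection before diagnosis would require further work, such as retraining with diagnostic terms removed or using only earlier notes.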